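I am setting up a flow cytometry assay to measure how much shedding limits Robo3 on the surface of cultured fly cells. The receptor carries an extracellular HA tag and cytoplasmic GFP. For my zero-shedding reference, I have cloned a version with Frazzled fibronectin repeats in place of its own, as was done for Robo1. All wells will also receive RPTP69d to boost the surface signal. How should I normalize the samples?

Divide detergent-free HA staining by GFP, but replace your reference first. Unlike Robo1, Robo3 carrying Frazzled repeats is still cut normally in culture. It also stops detectably binding RPTP69d and gets no surface boost from it. Your comparison could therefore measure lost regulation between two receptors that both shed. This rests on a single chimera design, so check yours on a GFP blot.

To seek a real reference, purify the GFP-bearing fragment of wild-type Robo3 and identify its new terminus by mass spectrometry. Introduce several short substitutions around that position, keeping the native repeats where you can. Blot each at expression similar to wild type. Keep those with clearly lower fragment / (fragment + intact receptor) and less HA-tagged ectodomain in the medium.

Next, require that they co-immunoprecipitate both RPTP69d and Slit, since even small edits near the membrane might disturb RPTP69d binding. Finally, run them through the cytometer with and without RPTP69d. HA/GFP must rise as it does for wild type. Being HA-positive is insufficient, and it is possible that no candidate will qualify.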